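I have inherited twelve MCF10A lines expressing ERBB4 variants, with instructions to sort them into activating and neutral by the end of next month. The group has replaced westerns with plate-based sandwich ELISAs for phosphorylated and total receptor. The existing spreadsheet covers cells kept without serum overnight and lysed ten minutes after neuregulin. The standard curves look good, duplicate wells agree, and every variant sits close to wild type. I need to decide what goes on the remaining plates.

I should spend those plates on lysates from cells kept for eight days without EGF, in the medium I would use to test growth. A short starvation and pulse can leave an activating variant no more phosphorylated than wild type. An ELISA cannot recover a difference that is missing from the lysate, so all twelve remain undetermined.

I will start from early freezes and check receptor levels, since wild-type expression can fade during months in EGF despite selection. Wild type, empty vector and the known activator S303F will accompany every batch.

The cells go down in complete medium, thinly enough to last eight days. The following morning is day 0, when I wash and change to EGF-free medium that still contains 10% serum and the other supplements. Half of each line's wells get 50 ng/mL neuregulin-1β throughout, and all wells are fed together.

On day 8, I will lyse, equalise protein and run both ELISAs within their linear ranges. My score is (variant phospho/total) ÷ (wild-type phospho/total), calculated separately for each medium. Total ERBB4 gets its own column because deprivation may alter it. Spare lysate can go towards phosphorylated EGFR, ERBB2, ERBB3, AKT and ERK.

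Alongside, I need 96-well growth plates at 2,000 cells per well in identical media. I will express day 8 viability over day 0, relative to wild type, remembering that wild type also promotes growth with neuregulin.

A phosphorylation score reproducibly above one earns an activating call, preferably backed by growth. There is no established fold cutoff, and the eight-day timing rests on few variants, so S303F is my check that it works here. If that control stays level with wild type, I cannot interpret any negatives. If it separates, the negatives go on to IL3-deprived Ba/F3 cells, because activity often depends on the host cell.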